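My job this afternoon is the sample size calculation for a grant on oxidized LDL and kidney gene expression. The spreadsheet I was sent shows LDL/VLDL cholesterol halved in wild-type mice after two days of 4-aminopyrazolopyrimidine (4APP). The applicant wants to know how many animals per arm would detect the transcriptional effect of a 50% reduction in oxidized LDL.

I cannot get that 50% from cholesterol. Exposure is LDL concentration times oxidation per unit, and the latter can nearly double under this regimen. With 0.5 × 2 = 1, no number of mice would test the hypothesis. Support for that offset is slim, so I will request oxidized LDL per mL, measured by E06 immunoassay on plasma protected with EDTA and antioxidants, and base the calculation on that difference. If there is none, I will budget for curbing oxidation too, with drug and vehicle arms in Nox2 oxidase knockouts.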